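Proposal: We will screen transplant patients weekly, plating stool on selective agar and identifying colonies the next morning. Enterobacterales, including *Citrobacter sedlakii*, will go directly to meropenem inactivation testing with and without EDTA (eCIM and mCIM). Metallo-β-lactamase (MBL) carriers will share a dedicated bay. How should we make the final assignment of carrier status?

Review: Your first evidence will come from very dense, living suspensions. In such assays a marginal activity can consume all the substrate, and an additive may prevent this simply by disabling the cells.

*C. sedlakii* with only its chromosomal serine enzyme SED-1 can be positive in both tests, possibly because EDTA plus meropenem suppresses the organism. How often is unknown, but you could house a noncarrier among real carriers.

Treat double positives as provisional, with individual precautions. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, and assign the bay when resistance and genotype agree with the eCIM. Otherwise, repeat the mCIM using imipenem with and without relebactam, including serine and MBL controls. A restored zone favours a serine enzyme. Because genuine MBL producers can have low MICs, negative PCR and ceftazidime-avibactam susceptibility, release nobody from precautions before inhibitor testing or sequencing is complete.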